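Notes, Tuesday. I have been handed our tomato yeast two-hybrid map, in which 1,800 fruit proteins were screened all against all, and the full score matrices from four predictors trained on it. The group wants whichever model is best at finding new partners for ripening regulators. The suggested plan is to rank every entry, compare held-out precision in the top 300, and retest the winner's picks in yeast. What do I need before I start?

Every entry includes each protein paired with itself. Those pairs are positive far more often than others, so a model favoring them could win while finding hardly any partners. Retesting won't expose that, since real homodimers confirm. I'll first count self-pairs in each top 300. Then I'll remove the diagonal and training pairs from all candidates, drop self-interactions from the held-out positives, take a new top 300 and recompute precision. Homodimer prediction gets its own comparison. Only a lead that survives off the diagonal earns my recommendation.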